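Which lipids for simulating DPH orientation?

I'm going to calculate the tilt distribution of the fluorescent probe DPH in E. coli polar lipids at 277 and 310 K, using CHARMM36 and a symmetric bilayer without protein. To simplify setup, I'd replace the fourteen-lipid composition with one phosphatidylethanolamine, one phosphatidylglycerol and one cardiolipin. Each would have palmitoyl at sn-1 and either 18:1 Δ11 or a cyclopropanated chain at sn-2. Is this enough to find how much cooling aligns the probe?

You could end up crediting cooling with alignment that comes from your lipid choices. Palmitoyl at every sn-1 makes half the chains saturated, enough to gel part of this bilayer at 277 K. Fix that first: aim for roughly 37% saturated, 38% unsaturated and 25% cyclopropanated chains, allowing one lipid to have no saturated tail.

Even then, the Δ11 model can be modestly too ordered and around 0.05 nm too thick. Groups get different answers here, so run probe-free replicates of your rebalanced model and the full mixture at 277 K, and compare area, thickness and tail order.

Keep the native chains if they agree. If yours is more ordered, try this non-native Δ9 recipe:

- Use 72% POPE (16:0/18:1 Δ9).
- Add 23% phosphatidylglycerol with two cy17:0 cis-9,10 chains.
- Add 5% cardiolipin with one cy17:0, one oleoyl and two palmitoyl chains.

It largely recovers the structure in CHARMM36, while staying slightly thick in the cold. Insert DPH once tail order matches, or put it in the full mixture if neither reduction passes.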